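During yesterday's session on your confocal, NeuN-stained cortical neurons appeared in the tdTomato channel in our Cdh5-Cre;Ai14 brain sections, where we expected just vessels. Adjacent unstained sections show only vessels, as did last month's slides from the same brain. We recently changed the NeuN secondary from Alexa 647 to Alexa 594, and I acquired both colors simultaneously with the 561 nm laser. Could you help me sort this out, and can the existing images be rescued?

Those neurons are almost certainly Alexa 594 signal in the tdTomato channel. The 561 nm laser excites both, and their emissions overlap. Your unstained sections show that the reporter is behaving properly.

For the next session, I'd do the following:

1. Stain adjacent sections using the Alexa 647 secondary again. Alexa 488 also works if that channel is free.

2. Acquire sequentially, collecting roughly 570 to 620 nm for tdTomato and 660 to 720 nm for Alexa 647, excited at 633 or 640 nm. Sequential scanning alone won't fix Alexa 594, because 561 nm still excites both.

3. Check a tdTomato-only section and a NeuN-stained, reporter-negative section at the same settings. Each should appear only in its own channel.

Yesterday's images may be recoverable if you saved two different emission channels without saturation. Image tdTomato-only and Alexa 594-only controls with exactly the same settings, which you can reload from the raw file, and use them for linear unmixing in the microscope software or Fiji. Check that neurons disappear from the tdTomato result while vessels remain intact.

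If both colors went into one detector, unmixing is impossible. Separating vessels from neurons by shape may serve for orientation, but for intensity measurements, colocalization or publication, I'd restain.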